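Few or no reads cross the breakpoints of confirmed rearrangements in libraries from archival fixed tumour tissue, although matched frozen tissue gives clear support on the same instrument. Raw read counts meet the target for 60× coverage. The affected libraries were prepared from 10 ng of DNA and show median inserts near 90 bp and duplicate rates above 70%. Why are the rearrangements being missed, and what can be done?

The libraries most likely contain too few unique molecules. With 10 ng of damaged DNA and over 70% duplicates, 60× becomes under 18×, and mate overlap reduces that further. The 90 bp inserts also leave little sequence to anchor both sides of a junction.

- Check deduplicated coverage, counting overlaps once. If it's low, rebuild, as further sequencing mostly adds duplicates.
- Trim adapters and realign to junction sequences from the frozen tissue. Recovered reads indicate mapping losses, which an assembly-based caller such as GRIDSS may reduce.
- Rebuild from the best block with 100 to 200 ng, FFPE repair, minimal shearing and fewer PCR cycles. If DNA is scarce, use a single-stranded preparation.

Failing that, test known junctions by PCR with amplicons under 80 bp, or use break-apart FISH.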